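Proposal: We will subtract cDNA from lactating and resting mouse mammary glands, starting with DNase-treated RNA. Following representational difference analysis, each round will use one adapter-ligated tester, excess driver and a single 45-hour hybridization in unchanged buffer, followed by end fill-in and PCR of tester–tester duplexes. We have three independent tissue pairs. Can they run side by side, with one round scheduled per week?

Review: Genomic DNA contamination is the usual concern, but the DNase treatment addresses it. The long incubation caught my attention, because a step taken to extremes can reduce useful output. Polymer coatings that keep implants from scarring when thin can worsen scarring when thick, probably by roughening them.

In suppression subtractive hybridization, a similarly long first step can leave no library unless PEG is raised for the second. That failure depends on amplifiable hybrids having to form later, from depleted single strands. Your design has no such later stage. The duplexes that you amplify accumulate during the one incubation, and each new round starts from freshly amplified, denatured material.

Keep the buffer and the 45 hours as written. Run the three pairs together as separate biological replicates, and use the rest of each week for amplification and adapter exchange.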